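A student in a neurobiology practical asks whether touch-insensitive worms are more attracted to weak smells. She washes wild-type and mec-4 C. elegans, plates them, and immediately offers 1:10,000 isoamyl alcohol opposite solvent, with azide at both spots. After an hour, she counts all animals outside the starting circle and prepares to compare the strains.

**Why might her comparison mislead?** Washed mec-4 worms cluster for roughly 15 minutes, so they meet an older gradient. Omitting the starting circle cannot undo their delay.

**What should she change?** She should let both strains spread for 15 minutes, add odorant and solvent, and add azide 5 minutes afterward. She should check separation visually, because the timing is only practical experience.

**How should she score?** After a shared interval of over 2 hours, she should count only worms paralyzed at the spots and compute (odor − control)/(odor + control).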